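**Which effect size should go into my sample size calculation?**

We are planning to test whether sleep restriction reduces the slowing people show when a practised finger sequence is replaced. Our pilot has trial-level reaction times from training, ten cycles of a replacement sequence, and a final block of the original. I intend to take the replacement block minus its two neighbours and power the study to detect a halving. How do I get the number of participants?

Rescore the pilot first, because you are probably halving an underestimate. Adjustment can begin within two or three cycles, lowering replacement times, while readjustment raises the final block's times.

Plot correct-response medians cycle by cycle. Calculate each person's initial cost as the median of the first two replacement cycles minus the late-training median, keeping later adaptation and recovery as separate outcomes. Put half the mean cost, and the costs' standard deviation, into your power calculation. This window is unvalidated and noisy, so check split-half reliability. Your required sample could rise or fall.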